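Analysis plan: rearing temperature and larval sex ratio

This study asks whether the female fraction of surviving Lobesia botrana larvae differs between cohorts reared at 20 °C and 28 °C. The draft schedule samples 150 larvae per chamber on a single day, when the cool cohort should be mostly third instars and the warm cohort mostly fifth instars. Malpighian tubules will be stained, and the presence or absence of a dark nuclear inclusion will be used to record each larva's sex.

A quick tally could report that warmth removes females when it has only made the larvae develop faster. The inclusion is the W chromatin body, which in this species is obvious in third instars but very small or missing in highly polyploid fifth-instar nuclei. Females would thus be misread as males mainly in the warm chamber.

Sampling will therefore follow developmental stage. Each cohort will be collected on reaching the third instar, whatever the date. This is the principal safeguard. Any later sample, taken to cover survival through the remaining instars, will be sexed by testes or ovaries and analysed separately.

Tubules will receive brief Carnoy fixation followed by 1.5% lactic acetic orcein. Independently sexed controls from the same instar and chamber will be mixed among the coded slides, and the reader will survey many nuclei per larva.

A consistent body of any size will be scored female. Absence will be scored male only where the matching control females are reliably positive. All other larvae will be undetermined.

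For each chamber, we will report the total N, the females F and the undetermined U, with the bounds F/N and (F+U)/N. Undetermined larvae will stay in the denominator because they include males. These bounds describe the sample, so sampling uncertainty will be assessed as well. We will claim a temperature effect only if it holds however the undetermined larvae are assigned.

Sensitivity, s, will be the fraction of control females read as positive in each chamber. If control males are never positive, F/(N × s) will serve as a secondary estimate for the stained samples, without reassigning individuals. We will measure s ourselves because existing descriptions are qualitative, come from one colony or population per species, and supply no miss rate. Closeness to an even sex ratio will not count as evidence of accuracy.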